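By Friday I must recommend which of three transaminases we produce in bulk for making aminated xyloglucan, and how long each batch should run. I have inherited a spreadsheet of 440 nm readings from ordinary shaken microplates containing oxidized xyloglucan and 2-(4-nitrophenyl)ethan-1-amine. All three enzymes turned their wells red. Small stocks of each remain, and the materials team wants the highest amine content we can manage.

Both decisions depend on the heights and shapes of the curves, and this spreadsheet cannot establish them. Its readings came from opaque suspensions of red precipitate, so I don't even know which way they err.

I will rerun the candidates under clear adhesive PCR film, taking a baseline and then shaking film side down at 37 °C and 600 rpm. With liquid touching the adhesive, the precipitate builds into a transparent coat. I will turn the plate over for each 440 nm reading and return it to the shaker inverted. The film never gets changed, since losing the coat would depress later points and could make a working enzyme look finished.

Matching 0.1–1.0 mM pyruvate standards, fully reacted, give product = (blank-corrected absorbance − intercept) / slope. If I exceed that range, I will reduce the volume and recalibrate. At the end I will read the rinsed film and liquid separately to look for color caught in gel.

Then I can choose the highest yield and stop batches where that curve flattens, remembering that the fastest starter may inactivate early. Since this measures donor use, I want the winner's polymer analyzed directly before we commit.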